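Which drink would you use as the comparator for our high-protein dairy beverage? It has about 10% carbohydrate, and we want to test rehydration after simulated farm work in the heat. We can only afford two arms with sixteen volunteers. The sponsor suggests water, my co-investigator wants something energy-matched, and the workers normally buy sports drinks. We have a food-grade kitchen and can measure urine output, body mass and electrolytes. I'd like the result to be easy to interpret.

I'd use the workers' usual sports drink, because it tells you directly whether switching would help them. It won't identify which ingredient is responsible.

- Choose an energy-matched carbohydrate drink, also matched for sodium and water, if your main question is whether dairy adds anything beyond calories.
- Choose water only if it is a realistic alternative on site, since beating it would surprise nobody.

Run all sixteen through a counterbalanced crossover, a week apart. Dehydrate them by about 2% of body mass, replace 150% over an hour, matching water content, and make net fluid balance at four to five hours your primary outcome. Pilot that volume for tolerance.

Your beverage will empty slowly and may be malabsorbed after exertion, even without known lactose intolerance, so unabsorbed fluid can look like good retention. Stool losses could cancel any urine saving. In both arms, weigh people before and after defecation, bladder emptied first, and subtract 75 to 90% of the difference as water. Record bloating and later diarrhoea, and add plasma volume if possible.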